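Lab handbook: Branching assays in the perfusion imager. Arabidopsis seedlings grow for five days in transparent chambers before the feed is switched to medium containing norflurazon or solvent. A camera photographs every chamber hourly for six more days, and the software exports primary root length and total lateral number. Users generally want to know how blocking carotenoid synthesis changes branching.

Each exported total pools root built before the switch with root built after it. Phytoene desaturase inhibitors such as norflurazon can add laterals to the former, apparently through a brief auxin rise, while suppressing them on the latter. The total may therefore barely move.

1. Save each tip position in the last frame before the drug arrives. This fixes the boundary between the two responses.
2. Count emerged laterals on either side of that position every day. Tracking only fresh growth would miss the stimulation.
3. Compare each segment with its counterpart in solvent chambers at three to four days, giving counts and lengths. Extra laterals on the older segment cannot come from dividing by a shorter root.
4. For overall density, divide by the distance from the root–shoot junction to the youngest emerged lateral, so that the bare tip is excluded.
5. Interpret the last frames cautiously, because they combine early auxin excess with later carotenoid shortage.

These timings come from agar plates, so confirm them in a pilot chamber run.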